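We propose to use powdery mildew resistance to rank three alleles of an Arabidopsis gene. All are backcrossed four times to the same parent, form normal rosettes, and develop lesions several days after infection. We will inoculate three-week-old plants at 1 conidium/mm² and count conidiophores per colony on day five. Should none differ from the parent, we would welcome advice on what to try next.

Reviewer's comment: Background mutations are the customary objection to an allelic series, but four backcrosses make them a minor concern. I am more interested in the trait that emerges days into an assay with a single fixed endpoint. Until enough time has passed, something delayed is indistinguishable from something missing. In bean leaves, for example, a plasmid restoring a bacterial mutant's lost gene can seem useless at early harvests yet rescue growth later, possibly because expression from the plasmid is altered.

Here the late event is tissue death, which probably restricts a fungus that feeds on living cells. On day five your colonies may still sit on healthy leaf, and all three alleles could be dismissed as having no effect. There is also a complication peculiar to this system: lesions can take about a week at your dose, but only four days under heavy inoculation. The associated resistance can therefore depend on density, and a sparse, early count can miss it.

I would next inoculate all genotypes together at about 100 conidia/mm², checking deposition on agar-coated coverslips. On day seven, stain at least ten leaves per genotype, from separate plants, with trypan blue. Count conidiophores per mm², since colonies will merge, and retain the sparse assay for comparison. These settings rest on one mutant, so confirm that each allele shows lesions about three days before harvest.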